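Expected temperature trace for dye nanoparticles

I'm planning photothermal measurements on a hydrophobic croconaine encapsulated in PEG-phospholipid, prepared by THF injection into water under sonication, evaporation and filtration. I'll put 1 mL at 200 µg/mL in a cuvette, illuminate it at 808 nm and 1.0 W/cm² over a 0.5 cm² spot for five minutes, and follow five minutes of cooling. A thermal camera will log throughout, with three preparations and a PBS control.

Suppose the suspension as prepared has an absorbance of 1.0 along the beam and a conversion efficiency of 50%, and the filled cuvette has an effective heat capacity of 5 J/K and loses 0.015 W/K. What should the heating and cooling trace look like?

An absorbance of 1.0 captures 90% of your 0.5 W beam, giving 0.225 W of heat. Bleaching could reduce that during the run, but croconaines are photostable, the warming is mild, and even losing 10% of the absorbance would cut heating by only about 3%. Constant heat input is a sound assumption.

The time constant is 5/0.015 = 333 s and the limiting rise is 0.225/0.015 = 15 K, so heating follows ΔT = 15(1 − e^(−t/333)).

Expect an initial climb of 2.7 K/min, bending to **about 8.9 K above ambient at five minutes**, still rising. Exponential cooling then leaves it **about 3.6 K above ambient at ten minutes**. PBS should stay nearly flat.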